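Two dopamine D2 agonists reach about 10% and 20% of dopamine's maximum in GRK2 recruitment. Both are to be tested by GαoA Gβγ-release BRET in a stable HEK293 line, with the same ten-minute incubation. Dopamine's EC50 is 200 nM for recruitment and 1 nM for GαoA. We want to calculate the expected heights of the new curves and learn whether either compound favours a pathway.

At concentration A, occupancy is A/(A + KA), where KA is the functional dissociation constant. Occupied receptors generate a stimulus S = τA/(A + KA), with efficacy τ incorporating receptor number and coupling. A finite sensor responds as S/(1 + S), giving:

Fractional response = τA/(τA + A + KA).

The plateau is therefore τ/(1 + τ), and EC50 is KA/(1 + τ).

If KA is similar across assays, dopamine's shift implies that τ rises at least 200-fold. Recruitment efficacies near 0.1 and 0.25 become roughly 20 and 50, giving plateaus of 95% and 98%. **Predict essentially full curves for both compounds.** A moderate upward adjustment would fall far short.

Because saturation hides their difference, rank efficacy using recruitment or Gαi1.

Amplification multiplies every agonist's τ alike, so it cancels in:

Δlog(τ/KA) = log(τ/KA) of ligand − log(τ/KA) of dopamine.

Fit each pathway globally, and infer bias only when this quantity differs significantly between pathways.

Experimental support is mixed across labs. Check for saturation in your cells by seeing whether the weak agonist aripiprazole matches dopamine's maximum.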